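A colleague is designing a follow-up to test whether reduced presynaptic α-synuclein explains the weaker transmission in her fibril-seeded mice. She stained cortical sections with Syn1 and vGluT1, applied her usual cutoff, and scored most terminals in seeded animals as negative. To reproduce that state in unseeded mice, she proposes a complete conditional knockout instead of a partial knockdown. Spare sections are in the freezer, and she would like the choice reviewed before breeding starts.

Hold off on breeding, because the knockout is a match only if those terminals are really empty. Syn1 recognizes residues 91–99, which aggregation may conceal. Terminals retaining much of their protein could therefore score as negative.

Stain neighboring spare sections from every seeded and control mouse, pairing vGluT1 with Syn1 in one series and with a C-terminal antibody, such as Syn9027, in another. Define terminals by vGluT1 alone. Fix each antibody's cutoff from its own negative control, check that both label similar fractions in control mice, and see whether moving the cutoffs changes the picture. Using background-subtracted animal averages, calculate 100 × (1 − seeded mean / control mean) for each antibody.

Base the follow-up on those two intensity losses. If both show moderate dimming and most terminals keep C-terminal staining, choose a partial knockdown of similar depth. If both approach background, the knockout is defensible. Loss seen only with Syn1 suggests masking without proving it, and is too weak a basis for a new colony.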